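Read hastily, weak interferon staining says that sooty mangabey blood cells barely respond to inactivated virus. But the stain sees only what is trapped inside after secretion is blocked. These cells respond fast and stop sooner than macaque cells, so a late block misses much of their output.

Brain imaging has a similar catch. Manganese injected into mouse cortex can brighten brainstem targets within hours, yet they dim by the next day, probably because removal overtakes a dwindling supply. In both cases, the event is largely over before anyone looks.

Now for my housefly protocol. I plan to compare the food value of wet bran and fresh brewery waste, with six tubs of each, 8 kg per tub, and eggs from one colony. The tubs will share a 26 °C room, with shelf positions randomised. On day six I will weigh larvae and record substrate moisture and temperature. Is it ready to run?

Not quite, since I inspect the conditions only at the end, and anything that rises and subsides before then will escape me. Wetting the feed is my injection, microbial heat my passing signal, and day six my late scan. I would underestimate any temperature gap and might call an overheated feed a poor one.

In black soldier fly rearing, substrates self-heat on different schedules, and can be over 20 °C apart midway yet alike at harvest. For houseflies I only suspect this. Nor can I just pick one earlier time, as the immunologists do, because each tub may peak on a different day. I'll measure every core at least daily from setup, weigh larvae alongside, and compare the curves before crediting nutrition.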